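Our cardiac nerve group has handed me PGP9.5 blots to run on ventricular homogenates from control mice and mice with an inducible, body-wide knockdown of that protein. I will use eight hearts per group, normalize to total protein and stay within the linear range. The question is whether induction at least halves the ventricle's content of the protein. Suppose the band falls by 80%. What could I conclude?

Uneven loading is the obvious worry, but normalizing to total protein within the linear range covers it.

I pause longer over measuring one cell type's marker in a mixture of cells. Supposedly exclusive markers often turn up in neighboring populations, whose contribution gets credited to the wrong cells. That applies to heart: PGP9.5 is the enzyme UCHL1, and limited evidence assigns about 70–85% of it in healthy mouse myocardium to myocytes. A homogenate blot therefore cannot measure innervation.

But I am being asked how much protein remains in the ventricle. Molecules from muscle belong in that total just as much as molecules from nerves, and no division between them could change the answer. I will run the blots as planned and, if the fall is consistent across hearts, conclude that induction more than halves total ventricular PGP9.5.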